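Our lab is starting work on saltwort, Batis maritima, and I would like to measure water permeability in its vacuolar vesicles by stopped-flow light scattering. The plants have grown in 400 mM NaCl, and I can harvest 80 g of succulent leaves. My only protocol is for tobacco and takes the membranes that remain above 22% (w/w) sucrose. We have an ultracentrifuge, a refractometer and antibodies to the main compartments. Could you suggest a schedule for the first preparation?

You are carrying a tobacco density cutoff into a succulent halophyte whose membranes you have not yet mapped. Tonoplast is not always the lightest membrane. In Salicornia bigelovii shoots it peaks at about 26–31% sucrose, so collecting above 22% would miss most of it. That range is an estimate for one species, and Batis could differ. Use the first preparation to find out.

On the first morning, measure leaf sap osmolality and adjust the homogenization buffer to match with sucrose. Record the magnesium and EDTA concentrations and hold them steady afterward, since attached ribosomes make endoplasmic reticulum heavier. Homogenize cold, clear the debris and pellet the microsomes.

That evening, load them on a continuous 20–45% sucrose gradient, making sure the sample is light enough to sit on top. Run it for around 14 hours at 100,000 × g and 4°C.

On the second day, collect twelve equal fractions and read their sucrose content. For w percent by weight, 0.998 + 0.0038w + 0.000017w² gives the approximate density in g/mL at 20°C. Blot equal volumes for V-ATPase, P-type H⁺-ATPase and PsbA, together with endoplasmic reticulum and mitochondrial markers.

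On the third day, work out how much of the total V-ATPase each fraction holds, as well as its enrichment per milligram. Build your working gradient around the main peak. If it spans 27–30%, for instance, layer 25% over 32%, spin for two to three hours at 100,000 × g and recover the band where they meet. If the peak is lighter than 22%, your tobacco cut will do.

Before the stopped-flow measurements, verify that fresh vesicles show ATP-driven fluorescence quenching that bafilomycin blocks and ammonium reverses. Do not wash them with carbonate or urea, because permeability measurements require sealed membranes.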